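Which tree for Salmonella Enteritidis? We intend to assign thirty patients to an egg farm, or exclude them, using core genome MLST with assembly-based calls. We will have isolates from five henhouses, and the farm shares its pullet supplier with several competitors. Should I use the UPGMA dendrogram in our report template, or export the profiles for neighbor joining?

Best answer: Notice that one upstream source could have seeded several sites. Populations founded that way may differ less between sites than within them. An algorithm that assumes a uniform rate of change can then attach a nearby stranger before a fast-changing true member.

With a shared pullet supplier, someone who ate a competitor's eggs could land in your farm's cluster and inflate its case count. This can happen in Listeria. For your Salmonella it is a suspicion, which the competitors' isolates would help test.

Use neighbor joining, which allows unequal rates, and judge patients by clade even when their allele distances look decisive. Include isolates from those other farms, root on a related outgroup, and see whether they stay outside the henhouse clade. Then confirm with whole-genome MLST or SNPs. If the farms still intermingle, sequence can't assign those patients, and you will need purchase and traceback records.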